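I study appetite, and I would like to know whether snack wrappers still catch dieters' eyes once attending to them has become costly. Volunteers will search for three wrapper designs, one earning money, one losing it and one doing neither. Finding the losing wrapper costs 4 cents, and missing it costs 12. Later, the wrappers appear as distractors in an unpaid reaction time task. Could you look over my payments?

Finding your losing wrapper saves 8 cents, so you are rewarding attention to it. Score errors and timeouts as zero for every wrapper. Make correct responses to the losing design cost 10 cents 80% of the time and earn 10 otherwise. Reverse those odds for the winner, and pay nothing for neutral. With colors, people largely keep responding, but pilot this with wrappers. Always show the design with the fewest correct responses so far. Afterward, ask what determined payment, and check whether those who noticed show more capture, which could signal deliberate skipping.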